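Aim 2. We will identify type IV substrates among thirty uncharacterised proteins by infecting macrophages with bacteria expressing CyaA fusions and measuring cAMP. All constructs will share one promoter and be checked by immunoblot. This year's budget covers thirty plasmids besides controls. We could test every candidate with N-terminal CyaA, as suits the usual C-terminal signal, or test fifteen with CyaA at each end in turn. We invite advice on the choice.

Reviewer's comment. Under the first option, a single modified version speaks for each native protein. Any attachment can block contacts or introduce new ones, while the molecule appears otherwise sound. Chemists meet this when fishing for the RNA that a compound binds: a capture tag built into the probe can bring down enough unrelated RNA to bury the real target, probably because the tag or its linker is slightly sticky.

Your risk is a lost interaction. CyaA might cover a signal or upset folding or chaperone binding, so genuine substrates could be discarded despite excellent blots.

I favour the second option. Although type IV signals are usually C-terminal, some substrates are delivered efficiently only with CyaA on that very end, and proteins sharing a domain can have opposite preferences. Build both fusions on one backbone, and test each in wild type and a secretion mutant, beside CyaA alone and a known substrate. Accept either orientation if it reproducibly exceeds background and clearly drops in the mutant. Any candidate that is negative in just one tested orientation should be listed as inconclusive.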